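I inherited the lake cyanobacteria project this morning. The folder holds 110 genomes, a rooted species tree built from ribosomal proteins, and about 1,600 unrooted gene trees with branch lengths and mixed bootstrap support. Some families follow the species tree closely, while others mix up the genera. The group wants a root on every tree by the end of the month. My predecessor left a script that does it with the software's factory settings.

Mixed-up genera probably mean horizontal transfer, tree error or both. The script uses duplication-transfer-loss parsimony, which is sensitive to each. Under heavy transfer its roots drift toward the tips and become little better than guesses, so my main job is deciding which families it can handle.

First I'll root everything by minimal ancestor deviation (MAD), which is much less affected by either problem. For a candidate root, each leaf pair i and j has an ancestor a and a deviation of 2d(a,i)/d(i,j) − 1, with d the path length. The root with the smallest root mean square deviation wins.

Next I'll reconcile those rooted trees with the species tree and divide each transfer count by the number of leaves. The counts depend on costs and tree quality, so this only sorts families roughly.

Up to about 0.05 transfers per leaf, I'll let parsimony choose the root. I could stretch to 0.1 with nearly flawless trees, but these bootstraps rule that out. Everything above the cutoff keeps its MAD root.

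The script's loss/duplication/transfer costs must change from 1/2/3 to 1/2/5. My instinct is to discount transfers because they are common, but that makes rooting worse. Perhaps cheap transfers let wrong roots fit too easily, though that explanation is untested. So are costs above 5, and I'll stop there.

Then I'll check balance, dividing the leaf count of the smaller root clade by that of the larger. Widespread families should resemble the species tree, provided few transfers cross its deepest split. A pile of values near zero would be a warning, although good balance cannot prove accuracy. I won't discard a MAD root for costing a few percent more than the cheapest reconciliation.

Last, I'll flag families with very uneven rates, since MAD weakens as lineages depart from a clock.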